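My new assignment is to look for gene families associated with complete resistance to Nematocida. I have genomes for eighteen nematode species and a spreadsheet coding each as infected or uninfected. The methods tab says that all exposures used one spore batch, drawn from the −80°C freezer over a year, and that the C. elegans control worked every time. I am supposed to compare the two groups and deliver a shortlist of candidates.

Every "uninfected" label here came from frozen spores. Storage can remove infectivity for borderline hosts while leaving C. elegans infectable, so my resistant group may contain susceptible species, which would distort the shortlist. The effect is poorly documented, and retesting is how I will find out whether it matters here. Before comparing genomes, I will have every negative species exposed again, with controls, to never-frozen spores purified that day. Existing positives stay. Any species that switches becomes weakly susceptible, and only those that remain negative enter my group with no detected infection.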